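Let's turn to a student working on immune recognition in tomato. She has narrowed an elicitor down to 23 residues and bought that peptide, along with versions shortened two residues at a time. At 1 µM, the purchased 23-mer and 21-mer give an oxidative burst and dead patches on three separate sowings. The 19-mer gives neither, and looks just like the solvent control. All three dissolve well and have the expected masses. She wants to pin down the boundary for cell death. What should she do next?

She should buy the intervening 20-mer and carry on with peptides. Have her infiltrate it at 1 µM beside the 21-mer, the 19-mer and solvent, scoring on days two to five in three independent experiments. You may remember that some epitopes give a burst as free peptides yet kill only when fused to a carrier protein. That would call for mapping death with fusions. But look at her leaves: the free core kills every time. Her format works, and she can report the shortest lethal free peptide at that dose.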